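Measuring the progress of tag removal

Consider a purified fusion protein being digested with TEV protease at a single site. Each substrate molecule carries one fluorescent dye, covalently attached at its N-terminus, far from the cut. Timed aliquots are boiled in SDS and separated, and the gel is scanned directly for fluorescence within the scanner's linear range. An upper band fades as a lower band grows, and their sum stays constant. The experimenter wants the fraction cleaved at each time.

Band shares can misrepresent molecular shares when detection depends on an antibody, which may report a protein and its fragments with unequal efficiency despite a common epitope. Such blots must be checked against an independent measurement. Here the signal comes straight from one dye on each intact molecule or labeled product, so fluorescence already counts molecules, and no response factors are needed. Subtract background and calculate the fraction cleaved as lower band/(lower band + upper band). Plot this fraction against time, and choose an incubation that gives the extent of cleavage required.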